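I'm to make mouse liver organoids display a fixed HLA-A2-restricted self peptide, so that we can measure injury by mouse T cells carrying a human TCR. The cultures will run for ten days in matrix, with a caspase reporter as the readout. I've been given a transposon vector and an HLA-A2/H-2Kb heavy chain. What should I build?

Tethering the peptide seems natural, but I'd be applying the usual rules to a part-human, part-mouse scaffold. What works in an unmixed protein may not carry over.

In mouse tumor cells it can go badly: A2/Kb trimers with mouse β2m and Y84A or the disulfide trap can provoke no response from a working TCR. That is unexplained, so for organoids I can only suspect it. It would make a damaging receptor look harmless.

My first build will link peptide, human β2m and heavy chain through glycine-serine linkers of 15 and 20 residues, keeping Y84 and adding H74L. That package has the best evidence, thin as it is, and I don't know which part is needed. I'll verify the T cells on pulsed cells with untethered heavy chain, then compare dissociated organoids carrying cognate or irrelevant trimers. I need specific cytokine release there before interpreting any lack of injury.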